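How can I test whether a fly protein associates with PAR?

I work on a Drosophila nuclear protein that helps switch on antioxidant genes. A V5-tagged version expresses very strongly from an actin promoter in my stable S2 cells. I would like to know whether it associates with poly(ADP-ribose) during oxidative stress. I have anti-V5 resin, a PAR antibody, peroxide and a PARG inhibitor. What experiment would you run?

Most people would stress the cells, precipitate V5 and probe for PAR, but an overexpressed antioxidant regulator may prevent that PAR from forming. Human CHD6 does this even with PARG inhibited. Your protein may or may not, so first compare total PAR in expressing and tag-only cells, with and without peroxide, keeping the inhibitor present.

Should induction collapse, immobilize biotin-PAR on streptavidin-agarose, add extract from unstressed cells, wash, and blot the bound material for V5. Run biotin-only beads, a tag control and a known binder alongside. Should induction survive, use your resin.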